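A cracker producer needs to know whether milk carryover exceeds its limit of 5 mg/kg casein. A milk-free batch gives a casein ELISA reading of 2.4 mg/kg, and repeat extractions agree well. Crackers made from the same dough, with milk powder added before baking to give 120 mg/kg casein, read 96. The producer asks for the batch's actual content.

A reading is y = cR(c), where R is recovery at true content c. Dividing by 0.8 therefore returns cR(c)/0.8, which equals c only if recovery stays constant. For baked egg, trace recovery can halve despite agreeing replicates; casein needs its own check. This batch fails if R is below 2.4/5, or 48%, so hold it. Bake casein into references at 0, 2.5, 5, 10 and 25 mg/kg of finished cracker. Assay them alongside the batch. With neighbouring readings y1 and y2 at contents c1 and c2, calculate c = c1 + (y − y1)(c2 − c1)/(y2 − y1).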